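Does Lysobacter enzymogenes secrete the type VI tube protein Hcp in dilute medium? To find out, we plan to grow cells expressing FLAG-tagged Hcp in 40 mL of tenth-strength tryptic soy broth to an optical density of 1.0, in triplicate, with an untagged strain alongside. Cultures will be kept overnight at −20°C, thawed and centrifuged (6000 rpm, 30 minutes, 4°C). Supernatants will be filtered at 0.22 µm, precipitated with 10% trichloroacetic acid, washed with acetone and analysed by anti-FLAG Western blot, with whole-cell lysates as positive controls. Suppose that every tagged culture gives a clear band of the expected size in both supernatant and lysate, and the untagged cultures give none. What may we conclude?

Your untagged strain shows that the band is FLAG-tagged Hcp, and the lysates show that it is expressed. Neither tells you how it reached the medium, so the harvest matters.

You would be freezing whole cultures before removing the cells. Slow freezing at −20°C in dilute broth without cryoprotectant, followed by thawing, damages Gram-negative envelopes and releases cell contents. Centrifugation and filtration remove cells but leave that soluble protein, which trichloroacetic acid then concentrates. Leakage of even roughly one percent of the cellular Hcp could give a clear band from 40 mL, and this treatment could easily exceed that. Lysis during growth could add more. You would therefore expect this result even from cells that secrete nothing.

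You may conclude that tagged Hcp is made in this medium, but not that it is secreted. Gently pellet and filter fresh cultures, and freeze only the cell-free supernatant. Blot known culture equivalents of both fractions for Hcp and a cytoplasmic marker such as RNA polymerase, and include a tagged type VI secretion mutant, such as a tssM deletion. Supernatant Hcp without a comparable fraction of the marker would support secretion, and its loss in the mutant would implicate the type VI system.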